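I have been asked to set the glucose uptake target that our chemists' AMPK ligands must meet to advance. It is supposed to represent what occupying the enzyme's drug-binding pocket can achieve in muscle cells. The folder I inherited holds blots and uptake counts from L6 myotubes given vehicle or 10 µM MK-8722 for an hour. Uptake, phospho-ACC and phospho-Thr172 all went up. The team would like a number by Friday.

First I need to find the lowest MK-8722 concentration that strongly phosphorylates AMPK's substrates, because the target should be measured there. The inherited dose can suppress respiration and raise AMP, and energy stress itself stimulates glucose uptake. If I copy the number from the folder, I may set a bar that a clean ligand cannot reach.

I will treat our L6 cells with 0.1, 0.3, 1, 3 and 10 µM for an hour in the assay medium, with vehicle as the baseline and phenformin as a stress reference. Then I will probe for phospho-ACC, phospho-raptor and phospho-Thr172. I want the first dose at which the substrate bands are strong while Thr172 still resembles vehicle.

If Thr172 climbs after ACC has levelled off, I will distrust those doses. Binding can also protect that site from phosphatases, so I would check oxygen consumption before calling it stress.

Uptake at my chosen dose becomes the target. If there is no time for the series, I will remeasure at 1 µM and label the number provisional, since the window varies with cells and medium.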